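A step that prepares or detects molecules can also create new ones, which are then misread.

In some RNA sequencing methods, an enzyme adds a handle when it finishes copying an RNA. It also yields byproducts containing primer sequence, possibly by adding the handle at the primer's end. These can travel through the procedure like real signals.

In sediment testing, the pollutant 6'-OH-BDE 100 partly changes into another form, probably a rearranged one, and accelerated solvent extraction increases the change. The product is easily dismissed as interference, so the pollutant can go unreported.

**Exercise**

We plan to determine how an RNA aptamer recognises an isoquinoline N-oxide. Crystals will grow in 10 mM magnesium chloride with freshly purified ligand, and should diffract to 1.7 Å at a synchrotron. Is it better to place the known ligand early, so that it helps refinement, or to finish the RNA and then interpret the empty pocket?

**Solution**

The beam corresponds to the enzyme or the extraction, and the N–O bond is its unintended target. In protein crystals, the related quinoline N-oxides can transfer oxygen from nitrogen to carbon, probably under irradiation. For this ligand in RNA, that is only a suspicion. If it happened, however, early placement could conceal it, and we would explain recognition with hydrogen bonds that the original ligand never made.

Finish the RNA first, because a pure stock doesn't establish what the exposed crystal holds. Calculate a difference map with the pocket free of ligand and water, orient the fused rings, and find the atom bearing oxygen. If it appears to be carbon, refine the N-oxide and the corresponding lactam identically, with separate restraints, and compare the leftover density. Deposit the supported species and state what was added. If the map can't decide, keep the N-oxide and say that it is uncertain.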